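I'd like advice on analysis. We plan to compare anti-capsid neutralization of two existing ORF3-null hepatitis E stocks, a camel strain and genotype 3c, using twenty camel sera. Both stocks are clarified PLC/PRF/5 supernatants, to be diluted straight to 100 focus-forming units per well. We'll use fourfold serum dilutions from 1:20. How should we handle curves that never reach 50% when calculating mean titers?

Unequal virus input is what most people would query, but you are already matching infectious doses.

My concern is that you would be assigning a number to a non-response without knowing whether the target was exposed. Whenever an agent is stopped short by a surrounding layer, its potency is understated. If that layer differs between samples, it also creates false differences. A contact insecticide can look inert on psyllids yet kill them once a trace of surfactant is included, probably through better spreading and uptake on their wax.

Your antibodies face a membrane. Despite the knockout, genotype 3c leaves PLC/PRF/5 cells at almost wild-type RNA levels with a quasi-envelope over its capsid. Sera with titers in the thousands could fall below your limit. The camel strain may behave likewise, but that needs checking, and unequal shielding could pass for an antigenic difference.

So settle the preparation first. Incubate both stocks in 1% sodium deoxycholate for 2 hours at 37°C, recover them on 50 kDa ultrafilters, and confirm that processed virus-free medium isn't toxic. Retitrate, then compare treated and mock-treated aliquots with known positive and negative sera. Once each stripped stock gives a clean dose response with the positive serum, run your panel and analyse any remaining failures as censored values below 1:20.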